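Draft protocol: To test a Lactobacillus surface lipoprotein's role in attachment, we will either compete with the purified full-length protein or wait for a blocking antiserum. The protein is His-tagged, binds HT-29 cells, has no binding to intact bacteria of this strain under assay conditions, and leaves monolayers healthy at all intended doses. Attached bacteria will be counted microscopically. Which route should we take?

Comments: Toxicity could mimic inhibition, but the monolayers tolerate these doses. Using an uncut surface molecule as a blocker raises another question, because a reagent that adheres to both partners can link them. Some full-length adhesins increase bacterial attachment tenfold this way, and must be replaced by a fragment that binds only the host.

Such a link needs a bacterial end, however, and this protein doesn't bind the bacteria. It already has the property that truncation would provide, so use it as it is, without waiting for antiserum.

1. Add the protein with the bacteria for one hour, starting at 0.1–10 µg/ml.
2. Treat control wells with matching doses of an irrelevant protein.
3. Wash, and count bacteria per host cell.
4. Divide by the control value to obtain R, and report percent inhibition as 100 × (1 − R).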